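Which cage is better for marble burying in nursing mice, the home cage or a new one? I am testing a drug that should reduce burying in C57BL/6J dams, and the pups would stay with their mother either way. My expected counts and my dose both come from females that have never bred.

Neither works with the pups there. Expect about one marble buried out of 20 in both, which leaves no room to detect a decrease. Test each dam alone after a fixed separation, with her litter kept warm and out of earshot. The evidence is modest, so confirm in untreated dams that separation raises counts. Establish your baseline and dose in lactating animals too, because repeated low-dose citalopram can push separated dams back near that floor without affecting never-bred females. If the pups must stay, measure something else.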